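Can collecting something damage its source? Growers of heart tissue meet this problem when they lift emerging cells with a protease. Without serum, later harvests can collapse, probably because the enzyme also takes the fibronectin that cells crawl on. A routine step overreaches, and the shortage passes for a property of the tissue.

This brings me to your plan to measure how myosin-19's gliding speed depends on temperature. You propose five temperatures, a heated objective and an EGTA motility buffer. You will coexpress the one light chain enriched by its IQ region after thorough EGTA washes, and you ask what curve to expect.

Your recipe also depends on a removal step, and such steps seldom stop at their intended target. Read washes for protease and calmodulin for fibronectin, though here the probable cause is simple dissociation. Expect a curve that sits too low, which you might take for natural slowness.

Washed beads favour the firmest binder, the regulatory chain. Calmodulin can be undetectable in that EGTA pulldown while apparently filling most sites of the functional motor in EGTA. Please run a 1 mM calcium pulldown beside it. Then, back in EGTA, titrate 0–10 µM calmodulin with and without extra regulatory chain, which can slow gliding. Supply the regulatory chain by coexpression only, and confirm that calmodulin is saturating at both ends of your temperature range.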